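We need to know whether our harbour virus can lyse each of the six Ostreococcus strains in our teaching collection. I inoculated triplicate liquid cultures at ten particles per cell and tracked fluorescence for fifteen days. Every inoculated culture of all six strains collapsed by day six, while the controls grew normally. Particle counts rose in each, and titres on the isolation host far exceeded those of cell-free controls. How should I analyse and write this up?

You can report that the virus lyses all six strains in liquid culture, using the data you already have.

Liquid screens mislead when a culture that stays green is taken to be outside the host range, because that strain might still be cleared in soft agarose. Your panel contains no such culture. Every strain collapsed, so there is no missed host for a plate to uncover, and a negative plate would not undo the lysis you observed.

For each strain, divide infected fluorescence by control fluorescence at every time point and plot the full curves with their replicates. Note when the decline began and whether any regrowth followed. Calculate ln(final particle concentration / initial particle concentration) and present it beside the titrations. The increase over cell-free controls supports propagation of the virus in each strain.

State the dose, medium, light and temperature in your methods, and keep the claim to these six strains under those conditions. You need no further assay to answer your question.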